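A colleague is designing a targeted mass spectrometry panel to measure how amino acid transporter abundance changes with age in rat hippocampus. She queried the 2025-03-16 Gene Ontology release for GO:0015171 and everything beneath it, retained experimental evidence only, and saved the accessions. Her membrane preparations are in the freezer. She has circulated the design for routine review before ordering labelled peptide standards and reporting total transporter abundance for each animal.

The target list should be rebuilt before the order goes out. Her evidence filter establishes that proteins have support for their assigned terms, but it does not test whether those terms have the right parents.

In this release, an erroneous is_a link brings glutamate-gated ion channels, GO:0004970, into her query. Glutamate acts as the signal that opens these receptors, and the current is carried by inorganic ions. Their annotations can be experimentally impeccable while their classification as amino acid transporters is false.

The tissue makes this important. Hippocampal membranes are rich in AMPA and NMDA receptors, so a change in synapses with age could be reported as a change in transporters. Accurate peptide measurements would give no warning.

I recommend the following revision.

1. Export the root and all its is_a descendants, showing each definition and the proteins assigned directly to it.
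2. Test every term that supplies a target against one requirement: the protein must move an amino acid across a membrane. Binding an amino acid or being gated by one is insufficient.
3. Follow any failing term back toward the root, identify the misplaced branch, and exclude that entire branch from the permitted terms. Here that includes GO:0004970 and its descendants.
4. Regenerate the accessions from direct annotations to permitted terms. Avoid tables with inherited annotations, where receptors may already carry the transporter label. Retain proteins that qualify through another valid annotation.
5. Sort the new list by family, domain and other functions, and investigate surprises. The ionotropic receptors should be gone, while true glutamate carriers such as GLT-1 and GLAST should remain.

This one fault does not show that the ontology is broadly unreliable, and reading the definitions will tell her whether anything else needs removing. She should record the release and exclusions with the panel, then check again if she updates it, because links change.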